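A neuroscientist would naturally assume that a gene requiring Cre recombinase is silent in cells without Cre. In circuit tracing, however, such cells can admit the tracer, probably because they make a tiny amount of its Cre-dependent receptor. They then pass for connected neurons and exaggerate local wiring.

A cancer biologist might similarly trust the name "kinase-dead" for LKB1 K78I. Yet this mutant restores gene expression in tumour cells lacking LKB1, probably because it keeps enough activity for that task. The function then appears not to need the kinase, a conclusion that should be checked with a truly inactive allele such as D194A.

Both researchers have taken "much reduced" to mean "absent", in systems where a little goes a long way.

Exercise.

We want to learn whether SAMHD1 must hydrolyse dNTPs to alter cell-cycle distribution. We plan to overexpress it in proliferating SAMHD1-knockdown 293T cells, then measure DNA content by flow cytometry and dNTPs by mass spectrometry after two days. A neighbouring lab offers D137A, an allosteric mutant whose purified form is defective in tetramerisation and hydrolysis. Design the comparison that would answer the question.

Solution. The design hinges on one small alteration removing an activity altogether. D137A would occupy the position of K78I or the Cre-dependent gene, with overexpression possibly amplifying whatever remains. If it shifted the cell cycle by consuming dNTPs, we would wrongly call the shift independent of hydrolysis. Subtracting background, as tracers do, cannot settle that. As with LKB1, we need a better allele.

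Regulatory mutants of SAMHD1 can deplete cellular dNTPs even when their purified forms look inactive, and D137A can rank between empty vector and wild type. This is not seen uniformly across labs, so measure it. Transfect empty vector, wild type, D137A and the catalytic mutant D207N, matching protein levels. Check that D207N leaves each dNTP near the empty-vector value, and judge dependence on hydrolysis from that construct's cell-cycle profile.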